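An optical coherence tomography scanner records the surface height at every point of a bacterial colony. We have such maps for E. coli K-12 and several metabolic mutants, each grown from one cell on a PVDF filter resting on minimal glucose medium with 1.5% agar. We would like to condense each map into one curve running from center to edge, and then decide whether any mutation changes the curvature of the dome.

Begin with what produces a map. In polar coordinates, colony i has height

hᵢ(r, θ) = f(r) + dᵢ(r, θ) + noise,

where f is the profile produced by growth in place and dᵢ is that colony's individual distortion. Averaging over θ returns f only if dᵢ averages to zero.

One might expect stiff agar to keep dᵢ small. Yet the filter separates cells from the gel, and flagellated cells can travel on it. Those that move and then divide shift biomass unevenly. A ring at radius r now crosses both thick lobes and bare filter, so its mean describes neither, and the averaged edge is smeared. Extra colonies only estimate that smeared curve more precisely.

The distortion must therefore be reduced at its source. **Delete the flagellin gene, *fliC*, construct all mutants in that parent, and use it as the reference.** This suffices for axial symmetry. Deleting *flu*, *fimA* or matrix genes is unnecessary and could change f itself.

Next, f depends on starting conditions, so fix them. Grow cells for five hours in LB, dilute about 1:5,000 into M9 with 0.5% glucose, and shake at 37°C for 16–22 hours, back-diluting to stay below OD600 0.6. Deposit them on sterile 0.45 µm PVDF and verify isolated single founders microscopically. Immediately set the filter face up on M9 glucose with 1.5% agar, using 8 mL per 35 mm dish, and incubate at 37°C.

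Because f also depends on time, with growth becoming linear near 24–32 hours, scan outer surfaces at matched ages. Confirm round outlines and agreement between directions, then calculate

Hᵢ(r) = (1/2π) ∫ hᵢ(r, θ) dθ.

Overlay independent replicates and compare height, diameter and dH/dr.

How much dᵢ shrinks is unquantified, and the evidence covers one background, membrane and medium. Check by scanning wild type beside ΔfliC at 24 hours. The argument does not apply when motility or flagella-dependent architecture is what you want to measure.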